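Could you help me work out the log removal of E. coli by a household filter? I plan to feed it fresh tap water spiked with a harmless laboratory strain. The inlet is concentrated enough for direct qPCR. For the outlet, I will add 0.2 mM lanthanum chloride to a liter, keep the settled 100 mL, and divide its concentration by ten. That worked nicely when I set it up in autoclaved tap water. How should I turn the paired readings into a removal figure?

A reading from settled floc reflects both how many cells were present and what share was captured, and in non-autoclaved tap water lanthanum alone may enrich nothing. Dividing by ten would then credit your filter with a whole extra log of removal.

1. Dissolve 1.68 g of sodium bicarbonate (20 mM) in each outlet liter before the lanthanum. This is the essential change, and adjusting pH between 7 and 9 cannot replace it.
2. Mix for 20 minutes, settle for 60, remove 900 mL, and homogenize the rest.
3. Verify capture in spiked, non-autoclaved outlet water, comparing replicates at 0, 10 and 20 mM, since few waters have been checked. The floc should hold over 60% of the target in both phases together. About 10% means failure.
4. Measure overall recovery, R, for your strain as floc copies divided by copies in an equal, directly extracted spike.
5. Calculate outlet concentration as floc copies / (R × sample volume), then take log₁₀(inlet/outlet).

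Expect nondetects around 10³-10⁴ CFU per liter, and do not read them as complete removal.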